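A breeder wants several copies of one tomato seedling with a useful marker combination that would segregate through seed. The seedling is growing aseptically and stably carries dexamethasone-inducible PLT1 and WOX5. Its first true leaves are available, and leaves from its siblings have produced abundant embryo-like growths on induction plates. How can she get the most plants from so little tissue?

The usual approach, 10 µM dexamethasone throughout the medium, maximizes the wrong quantity, because the growths arrest as globules. Consider where plants come from:

Plants per explant = structures initiated per explant × fraction becoming plants.

Inducing the whole leaf makes the first term large and the second essentially zero. It therefore pays to sacrifice numbers for maturation. Arrest might reflect competition between embryos or excessive transgene expression. Neither is proven, but a small, finite source of inducer could ease both.

An alginate bead is such a source. Drop 10 µl of sterile 1.6% alginate into excess 1% calcium chloride. Steep it for over an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8. Repeat with 10 µM dexamethasone added, for perhaps two hours. Put it on the adaxial surface of a leaf lying on medium without inducer or hormones. Embryos emerge in about four weeks. Once cotyledonary, they are grown on uninduced.

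Support is only qualitative, so she should first check rooted plants per sibling explant against solvent-only beads and induction plates.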